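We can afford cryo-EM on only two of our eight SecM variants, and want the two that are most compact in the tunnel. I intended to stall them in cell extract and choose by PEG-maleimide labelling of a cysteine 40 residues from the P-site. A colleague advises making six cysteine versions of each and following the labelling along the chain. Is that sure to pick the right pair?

Yes, it addresses the flaw in your original plan, though it comes without a guarantee, since it has never been formally set against single-position readings. The flaw itself is established. At 40 residues, SecM labelling reflects a plateau that varies by construct, and an extended variant can label about half as much as a compact one. Choosing the two weakest shifts could spend your microscope time on extended chains. Choosing the strongest is unsafe too, as some compact chains have low plateaus.

Put the cysteines at 45, 40, 35, 30, 25 and 20. Give isolated complexes two hours on ice with 1 mM of 5 kDa PEG-maleimide, then ten minutes with 100 mM DTT, and run them beside compact and extended standards. Establish each variant's plateau from its outer sites, extending the series if it has not flattened. Then mark where its labelling plunges below that level without recovering. A plunge further from the P-site means more chain is packed inside. Make grids of the two variants whose drops lie furthest out.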